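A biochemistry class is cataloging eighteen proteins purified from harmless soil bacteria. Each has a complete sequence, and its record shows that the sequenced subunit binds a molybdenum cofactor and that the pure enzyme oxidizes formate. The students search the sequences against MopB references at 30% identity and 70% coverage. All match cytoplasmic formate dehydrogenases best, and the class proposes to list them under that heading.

Question 1. How do assignments like these arise, and when can they mislead?

A search scores each sequence against the references and passes on the name of the closest one. Among uncharacterized genes, this can label complex I Nqo3/NuoG as formate dehydrogenase, even when Nqo3 is a reference. It kept the fold but lost the cofactor, and its missing ligand barely affects the score. Such surveys need every hit checked for the metal-binding cysteine or selenocysteine.

Question 2. Could that error have affected this catalog?

It could not, because the error requires cofactor-less relatives among the sequences searched. Each of these subunits is already known to bind the molybdenum cofactor and to belong to an enzyme that oxidizes formate. Those measurements are more direct evidence than a residue in an alignment.

Question 3. What should the students do next?

They should accept the assignments and list all eighteen as proposed, recording the closest reference, identity and coverage beside the biochemical evidence. No further screening is needed to call these proteins catalytic.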